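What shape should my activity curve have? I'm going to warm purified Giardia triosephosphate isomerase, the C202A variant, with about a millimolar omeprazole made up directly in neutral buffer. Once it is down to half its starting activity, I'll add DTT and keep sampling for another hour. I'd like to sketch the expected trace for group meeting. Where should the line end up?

It should end at about half. With unacidified omeprazole on this enzyme, DTT stops the decline, but lost activity and free thiols don't return. The rebound you might predict from gastric pharmacology belongs to the disulfide formed by acid-activated drug.

Assay immediately before adding DTT, and run DTT-free and drug-free tubes alongside. Count thiols on desalted samples before and after reduction too. Finishing above the DTT-free tube isn't reversal, which requires a rise from the sample's own earlier value. Draw a fall followed by a plateau.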